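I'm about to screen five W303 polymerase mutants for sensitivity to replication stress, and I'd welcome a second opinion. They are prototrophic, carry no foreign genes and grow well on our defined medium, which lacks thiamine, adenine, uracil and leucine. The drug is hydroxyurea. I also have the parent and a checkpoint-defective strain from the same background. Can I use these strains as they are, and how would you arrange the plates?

Most people would begin by spotting serial dilutions of the existing strains on a few drug concentrations, and you should do exactly that.

Extra strain construction matters when the drug is araA or araC. Yeast phosphorylates those nucleosides poorly, and on your medium the remedy is human adenosine kinase plus deoxycytidine kinase. Hydroxyurea inhibits ribonucleotide reductase without being phosphorylated, so that obstacle does not exist in your screen.

Pour plates with 0, 25, 50, 100 and 200 mM hydroxyurea, adding filter-sterilised drug once the agar has cooled to about 55 °C. Bring growing cultures to the same density and spot fivefold dilutions. Put the parent and the checkpoint-defective control on every plate, incubate at 30 °C, and photograph from day two to day four.

Score at doses where the parent grows and the control fails, allowing for each mutant's growth without drug. Confirm differences with independent isolates. A mutant that keeps pace with its parent can be reported as showing no added sensitivity under these conditions.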